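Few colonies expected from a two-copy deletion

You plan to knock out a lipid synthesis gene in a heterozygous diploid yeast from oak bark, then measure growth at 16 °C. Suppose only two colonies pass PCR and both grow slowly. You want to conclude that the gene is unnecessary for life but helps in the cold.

Every PCR-confirmed null of a gene can have lost heterozygosity along most of its chromosome. This is known for *KSR1* in SC5314-derived *Candida albicans* and deserves checking in your isolate, because two agreeing colonies could share that hidden change.

Sequence both with their immediate parent. At its heterozygous sites, divide alternate reads by total reads, and look for tracts shifted from about 0.5 to 0 or 1. A colony with a large tract demonstrates survival only in that altered background, and its slow growth is confounded. Reserve both claims for nulls that retain parental heterozygosity without other suspect changes.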